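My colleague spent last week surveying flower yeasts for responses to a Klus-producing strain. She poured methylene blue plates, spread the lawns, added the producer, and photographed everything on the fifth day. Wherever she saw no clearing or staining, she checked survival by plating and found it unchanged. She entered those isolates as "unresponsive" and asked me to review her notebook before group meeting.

Her work supports "no killing detected," but "unresponsive" goes too far. Living cells that change shape can pass all three tests, and the white, raised halo they form may emerge after day five.

I would have her repeat the spots with a verified toxin-cured partner and inspect them on alternate days, provisionally for a fortnight, since halo timing is poorly known. Using one fixed definition of elongation, she should divide elongated by normal cells near each spot and in remote lawn. Enrichment around the producer alone counts as a response, even with survival intact.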